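A mass spectrometrist naturally assumes that a buffer giving sharp spectra of intact proteins also lets them work. Yet ammonium acetate hinders the enzymatic building of iron-sulfur clusters, possibly by occupying a substrate site, as comparison with another buffer reveals. The influence of a major ingredient stays invisible while every sample contains it.

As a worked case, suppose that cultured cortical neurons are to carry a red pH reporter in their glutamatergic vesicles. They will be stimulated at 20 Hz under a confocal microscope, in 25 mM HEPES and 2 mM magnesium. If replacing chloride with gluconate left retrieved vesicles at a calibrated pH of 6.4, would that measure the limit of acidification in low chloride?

The figure would come from a single medium, and a limit imposed by a concentrated component is easily taken for a property of the machinery. HEPES, engulfed during endocytosis, is the counterpart of acetate, though it probably acts by soaking up the few protons that a stalling pump delivers. The vesicles' capacity would be underestimated.

The value would describe that saline only, even with a HEPES-matched control. In hippocampal cultures, such plateaus yield to weaker buffer or a different substitute, whereas slowing remains. Cortical vesicles may behave alike. Repeat with chloride, gluconate and methanesulfonate in both 5 and 25 mM HEPES, measuring rate as well as final pH, and assign to chloride only the changes that are independent of substitute and buffer.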